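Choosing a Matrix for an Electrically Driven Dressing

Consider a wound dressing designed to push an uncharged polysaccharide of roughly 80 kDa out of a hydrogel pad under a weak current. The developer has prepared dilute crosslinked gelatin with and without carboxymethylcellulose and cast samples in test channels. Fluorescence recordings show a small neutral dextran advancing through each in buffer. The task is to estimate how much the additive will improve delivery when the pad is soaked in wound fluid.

A neutral probe does not necessarily travel with the liquid around it. Even at 2%, crosslinked gelatin can reduce mobility by around half as dextran size increases from 3 to 70 kDa. An anionic polymer can invert the trend, and with polyacrylate the same increase may add about half. A small probe can thus show a fourfold benefit where a large solute enjoys nearer twelvefold. Sieving in gelatin and exclusion from slow, narrow pores in the blend are plausible but unproven causes.

The evidence covers few recipes, and laboratories do not all find the same behavior. For carboxymethylcellulose, or any change in density or crosslinking, establish the trend directly.

First, and most importantly, select a series of neutral tracers that reaches the size of the payload, here 3, 10 and about 80 kDa. Run the whole series in both matrices.

Second, equilibrate the samples in simulated wound fluid. Serum-containing media can leave gelatin with somewhat under two thirds of its mobility in saline.

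Third, determine each sample's resistance R, which gelatin raises and anionic polymers lower. A current I along a channel of length L produces the field E = IR/L.

Fourth, follow each front for equal powered and unpowered periods in no fewer than three channels per matrix. The unpowered speed estimates diffusion, giving μ = (v_on − v_off)/E.

Fifth, plot μ against size, permitting upward or downward slopes, and state the matrix ratio at each size. Defining S as large-tracer mobility divided by small-tracer mobility gives

ratio_large = ratio_small × S_charged/S_plain.

A ratio transfers between sizes only when both S values coincide within error. Where mobility changes with size, describe it as transport of the tracer rather than fluid velocity. An upward slope warrants testing for residual tracer charge, although it may be genuine. Repeat resistance readings during prolonged operation, as an increase can indicate leaching of the additive. Charged drugs also undergo electrophoresis, which this procedure does not measure.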